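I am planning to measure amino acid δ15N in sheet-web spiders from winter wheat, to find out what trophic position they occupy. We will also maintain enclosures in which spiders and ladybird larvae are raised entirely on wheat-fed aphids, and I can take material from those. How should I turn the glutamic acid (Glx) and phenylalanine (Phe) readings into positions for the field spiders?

Use the enclosures to choose your equation. Streamside wolf spiders and long-jawed orb weavers appear to widen Glx−Phe by far less than the usual 7.6‰, but that isn't established for sheet-web spiders in crops. If yours do likewise, the ordinary calculation will put their trophic position (TP) about three quarters of a level too low.

Measure several replicates each of enclosure aphids, spiders and ladybird larvae. Subtract the aphids' Glx−Phe difference from each predator's. The ladybirds will show whether a small step is shared by another predator on the same food.

For the field spiders, let D = δ15N_Glx − δ15N_Phe, and take β = −8.4‰ for a food web based on C3 plants. The ordinary equation is:

TP = 1 + (D − β) / 7.64

Counting one spider step separately, at a working value of 1.89‰, gives:

TP = 2 + (D − β − 1.89) / 7.64

If the spider-minus-aphid gap is close to 2‰, use the second equation. If it is unclear or close to 7.6‰, hidden feeding steps could have widened it, so report both.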